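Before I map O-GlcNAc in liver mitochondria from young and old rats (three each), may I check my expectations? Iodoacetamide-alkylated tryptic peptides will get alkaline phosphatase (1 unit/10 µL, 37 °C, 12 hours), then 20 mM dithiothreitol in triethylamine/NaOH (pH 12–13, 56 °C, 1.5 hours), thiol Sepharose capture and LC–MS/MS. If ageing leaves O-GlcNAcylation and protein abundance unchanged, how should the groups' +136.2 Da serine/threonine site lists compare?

The +136.2 Da tag records elimination followed by dithiothreitol addition, so it does not identify the group that left. The comparison therefore depends on whether any other source of tags differs between young and old rats.

Residual phosphoserine and phosphothreonine are the main candidates, since they give the same product and phosphorylation can change with age. That error would not automatically cancel. However, twelve hours with this much phosphatase, acting on accessible peptides, should remove most phosphate. To separate the groups, a site would have to resist digestion, remain abundant enough to detect and change substantially with age. A few might qualify, but a broad shift is unlikely.

Hot alkali can also convert a small fraction of unmodified serine and threonine. Because unmodified peptides greatly outnumber glycopeptides, these could form an appreciable part of each list. Their production depends mainly on sequence, abundance and reaction conditions, however, and all three are matched here. They would compromise the identity of individual sites without creating an age difference.

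Alkylated cysteine also eliminates and captures dithiothreitol, competing for the resin and sometimes confusing localization. This background should likewise be shared, and including the cysteine adduct in the search, about +120.2 Da relative to unmodified cysteine, limits misassignment.

The two groups should therefore give essentially the same lists, with overlap between ages about as good as that between rats of the same age. Weak sites will appear and disappear through mass spectrometric sampling, so a site seen in only one group is not by itself evidence of ageing. Agreement also does not establish that every listed site carried O-GlcNAc. Sites intended for follow-up should lose their tag in an aliquot pretreated with O-GlcNAcase.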